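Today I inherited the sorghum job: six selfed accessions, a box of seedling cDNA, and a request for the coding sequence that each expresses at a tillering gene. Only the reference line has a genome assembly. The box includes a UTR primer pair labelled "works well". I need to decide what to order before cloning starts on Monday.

That label only tells me something amplifies. Selfing would not remove a duplicated first exon, and if the two transcripts have different 5′ UTRs, this primer could fill my plates with the rarer one. Picking more colonies would just sample the same skew.

I'll order another, non-overlapping 5′ UTR forward primer and run both separately against the existing reverse on all six accessions, counting roughly a dozen clones each. If the majorities conflict, or an alternative recurs that ordinary splicing doesn't explain, I'll sequence the locus and upstream region and trace each form before naming any sequence.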